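How much should a candidate have to prove before anyone examines it?

Mobile DNA elements called SVAs can ferry flanking sequence around the genome. Insisting on a long, uniquely matching segment hides real events involving short or shared sequence. Comparing those segments with possible parent elements helps to recover them.

Metabolite software infers a compound's mass from several related ions. On some instruments, its default intensity filter removes the weaker relatives, and the inference fails. In each case, an early gate excludes real but unimpressive evidence.

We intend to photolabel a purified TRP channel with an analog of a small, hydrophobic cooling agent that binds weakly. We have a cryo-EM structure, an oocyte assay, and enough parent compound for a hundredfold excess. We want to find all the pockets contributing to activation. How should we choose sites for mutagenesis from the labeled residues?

Shortlisting invites a single entrance test, which loses every true case lacking the chosen trait. The tempting test here is protection by parent. Like the length and intensity limits, it could undercount, leaving part of activation unexplained. Simply accepting everything would admit nonspecific labeling, however, so we need a ranking.

A real site can go unprotected even at that excess, although the evidence is sparse. Titrate the probe from 3 to 100 μM, and test competition at a low concentration. Put protected, early-labeling sites first, and nonsaturating sites last. Between them, keep unprotected sites that label early and plateau as unresolved. Advance these when structural or functional evidence supports a pocket, allowing one or two helical turns from the labeled residue.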